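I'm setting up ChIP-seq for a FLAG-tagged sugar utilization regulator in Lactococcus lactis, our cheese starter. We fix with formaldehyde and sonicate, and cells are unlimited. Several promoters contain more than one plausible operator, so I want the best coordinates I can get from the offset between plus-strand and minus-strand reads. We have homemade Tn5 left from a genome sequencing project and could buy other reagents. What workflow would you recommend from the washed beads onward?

Buy ligation reagents and save the Tn5 for genomes. This choice matters more than anything you can do afterward in software.

The offset you want exists because sonication breaks DNA on either side of the crosslinked regulator. Plus-strand reads begin to its left and minus-strand reads to its right. Tagmenting on the beads might seem to tighten that bracket, but it places both kinds of start on both sides. The likely reason is that Tn5 holds cut pieces together, letting pieces without the crosslink survive washing. It can also favor long molecules, spreading signal over hundreds of bases. Commercial enzyme helps only partly.

Before you reach the beads, tune sonication to give reproducibly short fragments. Then proceed as follows.

1. Elute the complexes, reverse the crosslinks and purify the DNA.
2. Repair the ends, add A-tails, join adapters with T4 DNA ligase and index by PCR.
3. Remove adapter dimers, using a gel if bead cleanup sacrifices short inserts. Sequence both ends to measure insert lengths.
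4. At strong sites with one operator, graph each strand's 5′ ends across 200 bp and across 2 kb, where shoulders become visible. Expect two broad lobes up to about an insert length apart.
5. Subtract background. Add the plus ends left of the operator to the minus ends right of it, and divide by all ends in the window. Clean separation approaches 1, and complete mixing gives 0.5. Do this in a pilot, because the evidence rests on a few yeast factors.
6. Place each site at (plus-strand mode + minus-strand mode)/2.
7. Use the distances from these positions to lone operators, together with replicate agreement, to set your tolerance. Call more closely spaced operators unresolved.

If you need near-base positions to separate those, you will need a method such as ChIP-exo.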